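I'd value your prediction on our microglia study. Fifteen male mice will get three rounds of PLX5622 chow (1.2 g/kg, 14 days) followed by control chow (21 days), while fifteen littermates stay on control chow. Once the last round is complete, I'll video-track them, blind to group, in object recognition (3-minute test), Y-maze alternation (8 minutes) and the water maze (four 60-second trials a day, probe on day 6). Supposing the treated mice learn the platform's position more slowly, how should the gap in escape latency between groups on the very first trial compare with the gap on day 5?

On the very first trial, no mouse knows where the platform is, so latency reflects swimming, search behaviour and luck. A difference in learning has had no chance to show itself yet.

Could the treatment make the mice slower or more inclined to hug the wall, opening a gap from the start? That would need a sizeable effect persisting well after dosing. Your last round ends with 21 days on control chow, by which time the drug will have cleared and microglia will have largely repopulated. Mice generally move normally even during PLX5622 depletion, so I wouldn't expect that here. Many first trials will hit the 60-second limit, which makes them a blunt measure of mobility, but your tracks will give you swim speed directly.

So I'd predict little or no gap on trial one, with both groups taking roughly 45–60 seconds, and a clearly larger gap on day 5. By then the controls should be heading fairly directly to the platform, while the treated mice will have improved less.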